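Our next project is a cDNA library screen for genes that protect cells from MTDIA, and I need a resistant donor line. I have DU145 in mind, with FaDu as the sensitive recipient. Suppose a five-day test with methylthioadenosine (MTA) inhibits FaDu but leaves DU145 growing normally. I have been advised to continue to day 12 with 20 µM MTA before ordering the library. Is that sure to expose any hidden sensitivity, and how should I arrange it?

For DU145, yes, you can rely on it. With added MTA, this line looks resistant at four to six days and responds to nanomolar MTDIA by day 12, as do LNCaP and PC3. The IC50 in prostate lines falls more than a thousandfold between days 4 and 12. FaDu responds within six days, so its response shows that your drug works but says nothing about how long DU145 needs. Your library would come from a sensitive donor.

Use this procedure to qualify donors:

1. Plate triplicate wells of 125,000 cells in six-well plates, using 2 mL RPMI containing 10% fetal bovine serum and 1% penicillin-streptomycin.
2. Wait 24 hours, then apply vehicle or MTDIA spanning 1 nM to 1 mM, both with and without 20 µM MTA. Include wells receiving only MTA. The supplement is essential, because these prostate cultures remain insensitive without it even at day 12.
3. Replace the medium and compounds every 48 hours.
4. Trypsinize every 96 hours, count roughly 2% of the suspension with trypan blue, and move the remainder to a larger vessel.
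5. Calculate absolute IC50s for days 4, 8 and 12, comparing combination wells with MTA alone. Record the exposure time and MTA concentration beside each value. Do not stop at day 8, which can still miss a response.

An MTAP blot will not shorten the job. The protein rises early in slow-responding prostate cells, making compensation a possible cause, but slower division or larger polyamine reserves could also explain the delay. The longer assay works in each case.

Expect the DU145 combination counts to be clearly below the MTA-only counts on day 12. Drop DU145 as your resistant donor, put replacement candidates through this schedule, and hold the library order until one keeps pace with its MTA-only control to the end.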